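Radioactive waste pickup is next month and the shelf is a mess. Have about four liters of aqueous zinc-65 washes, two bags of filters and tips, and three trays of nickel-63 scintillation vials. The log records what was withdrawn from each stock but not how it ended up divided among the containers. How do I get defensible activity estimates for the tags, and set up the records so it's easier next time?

I'd measure the zinc liquid, count the vials, and assign the solids by difference, separately for each isotope.

- Total the withdrawals and correct to the tag date. Zinc-65 has a 244-day half-life, while nickel-63, at about 100 years, needs essentially no correction.
- Mix each zinc container, record its volume, and gamma count triplicate 1 mL samples against a known stock dilution in the same geometry. Acidic washes sample best, since zinc can settle or stick to walls at higher pH.
- For the nickel vials, sum the original printouts in quench-corrected dpm. Otherwise, recount about ten per tray, handling hot standards separately, and scale up. One microcurie is 2.22 million dpm.
- Assign the remainder to solids, after subtracting retained samples and drain disposals. Apportion zinc between bags using meter readings at a fixed distance. A survey meter won't see nickel-63, so split that by usage.

If the remainder is negative or implausible, count representative filters and tips instead. Write down your method and have radiation safety approve it before pickup.

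For next time, number each container, keep isotopes separate, and add container and percentage columns to the withdrawal log. Measure the split once per routine protocol and reuse it, with a spreadsheet handling decay.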